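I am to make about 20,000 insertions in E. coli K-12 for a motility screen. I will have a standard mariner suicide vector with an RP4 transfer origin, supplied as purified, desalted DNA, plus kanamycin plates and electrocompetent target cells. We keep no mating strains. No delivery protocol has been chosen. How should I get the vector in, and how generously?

My instinct is to supply plenty, and I distrust that instinct, because forcing a step can harm the very thing it should produce. With this family of vectors, I know how. They lack entry exclusion, so a crowd of RP4 donors can mate with one recipient until it dies, reducing the library. Expressing trbK from the transferred DNA guards against that.

But the injury comes from a living donor's transfer machinery. My tube contains only DNA, and a transfer origin cannot engage a cell by itself. There is no mating for trbK to exclude.

So I will electroporate the vector unchanged, with a normal generous dose in a small volume. I will recover the cells for an hour, select on kanamycin, and pool enough separate pulses to reach 20,000 colonies.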